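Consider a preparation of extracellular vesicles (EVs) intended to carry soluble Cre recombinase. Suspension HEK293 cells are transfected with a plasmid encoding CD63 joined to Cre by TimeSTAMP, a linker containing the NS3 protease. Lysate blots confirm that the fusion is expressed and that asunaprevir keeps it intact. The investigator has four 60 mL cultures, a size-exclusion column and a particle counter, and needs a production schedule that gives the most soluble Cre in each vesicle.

The proportion of Cre released from this linker is effectively fixed once the EVs are isolated. Vesicles produced in asunaprevir remain almost entirely uncleaved despite washing and days of warming, for reasons that are unproven. Protection during loading is also unnecessary, because cleavage appears slow enough for some intact fusion to be sorted first.

Therefore, grow three cultures without inhibitor, and keep the fourth in 3 µM asunaprevir as an uncleaved reference. Harvest about 48 hours after transfection, purify, and use or freeze the EVs directly.

Blot equal particle numbers for Cre, including an unanchored Cre control. Free Cre runs near 38 kDa and the fusion near 100 kDa. The cleaved fraction is free/(free + fusion), but free Cre per particle should decide between conditions. If it is too low, make a new batch, preferably with a Synechocystis DnaB mini-intein linker carrying C1A and S155D.

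The evidence covers one anchor and one cargo. Check your own construct by comparing aliquots after 0 and 24 hours at 37 °C.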